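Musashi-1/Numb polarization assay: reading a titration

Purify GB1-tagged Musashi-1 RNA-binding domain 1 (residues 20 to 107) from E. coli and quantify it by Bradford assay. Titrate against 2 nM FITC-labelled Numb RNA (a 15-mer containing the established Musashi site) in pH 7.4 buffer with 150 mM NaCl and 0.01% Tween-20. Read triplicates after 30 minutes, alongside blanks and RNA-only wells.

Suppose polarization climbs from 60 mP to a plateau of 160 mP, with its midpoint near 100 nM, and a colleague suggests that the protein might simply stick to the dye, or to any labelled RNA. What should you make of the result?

I start with what separates the titration wells from the RNA-only wells. They contain protein, including its GB1 tag, so the extra 100 mP tells me that the dye tumbles more slowly, but not what the protein is holding. Binding to the label would not cancel against these controls.

Could that produce this curve? The protein would need an affinity near 100 nM for fluorescein, which would normally require a proper binding pocket. Incidental dye sticking is usually micromolar or weaker, GB1 is small, soluble and acidic, and Tween discourages hydrophobic association. General RNA binding is more plausible, since this domain has a basic surface. However, at 150 mM NaCl I would expect a single RNA recognition motif to bind unrelated sequences at roughly micromolar concentrations or above. That might add an upward drift at the top of the titration, but it is a poor explanation for saturable binding at 100 nM to an RNA carrying a known site.

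The other comparison is with the Bradford standard. A small fusion protein need not give the same colour per milligram as albumin, and some of it may be inactive. That error scales every concentration, so it passes directly into the midpoint. I would allow roughly twofold, which matters for a precise affinity but falls well short of making this a micromolar interaction.

I would therefore read the result as real binding of Musashi-1 to the Numb RNA, most likely at its established site, with an apparent Kd of about 100 nM. The 2 nM probe is dilute enough for the midpoint to approximate Kd. To demonstrate sequence specificity explicitly, I would compete with unlabelled wild-type and site-mutated 15-mers, expecting the wild type to return polarization towards 60 mP and the mutant to compete much more weakly.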